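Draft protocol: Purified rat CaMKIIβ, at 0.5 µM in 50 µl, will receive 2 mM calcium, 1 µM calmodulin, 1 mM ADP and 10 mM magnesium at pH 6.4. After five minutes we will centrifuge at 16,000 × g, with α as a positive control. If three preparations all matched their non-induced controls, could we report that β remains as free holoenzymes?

Comments: Your negative would rest on a single test strength, vouched for by a different protein. Such tests can register nothing from a weaker but capable subject, however often repeated. An antibody that recognises a receptor variant on donor blood cells can similarly barely stain engineered cells carrying it, probably because they display less.

Here α supplies the false reassurance. Induced β clusters largely escape 16,000 × g, probably owing to smaller size or lower density, so you would be calling clustered kinase free. They become detectable at 100,000 × g. Please revise as follows.

1. Pre-clear the stock at 100,000 × g for 45 min at 4 °C.
2. Prepare non-induced controls at pH 7.4 with EGTA, omitting calcium, calmodulin and ADP.
3. Spin equal volumes of induced and control reactions at 100,000 × g for 30 min at 4 °C.
4. Compare their pelleted fractions, checking that controls remain soluble enough to reveal an increase.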